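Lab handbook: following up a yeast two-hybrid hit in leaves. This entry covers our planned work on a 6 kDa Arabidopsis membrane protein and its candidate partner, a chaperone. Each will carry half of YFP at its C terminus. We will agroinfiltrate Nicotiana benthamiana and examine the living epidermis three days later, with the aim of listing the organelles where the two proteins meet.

1. Image both fragment pairings side by side, putting nYFP on the small protein and cYFP on the chaperone, then the reverse. Both can fluoresce even though one misses a whole organelle.
2. Tag the small protein at each end, in the split assay and alone with full-length YFP, because tag position can change its destination.
3. Include organelle markers and choose cells regardless of overlap, to avoid biased scoring.
4. Report every configuration. If a site appears in just one, it may or may not be native, so list it as provisional.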